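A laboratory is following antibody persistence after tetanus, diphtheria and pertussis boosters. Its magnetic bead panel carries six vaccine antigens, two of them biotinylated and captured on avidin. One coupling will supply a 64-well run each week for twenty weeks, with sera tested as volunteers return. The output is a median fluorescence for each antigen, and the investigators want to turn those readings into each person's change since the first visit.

Put single-run bead aliquots at −80°C directly after coupling, loading and blocking. The reason follows from how the signal forms.

Within the linear range, signal is approximately P × A × C, where P is the plate's overall response, A is accessible antigen and C is antibody concentration. A ratio between visits therefore equals the P ratio times the A ratio times the desired C ratio.

Plate-wide normalization removes only P. During weeks of refrigeration, A can increase for one protein and decrease for another, with avidin-captured antigens especially vulnerable. We must therefore preserve A, hence freezing. One thaw is generally tolerated, while further cycles are untested, hence single use.

Each tube needs 64 × 500 × 1.25 = 40,000 beads of one region, kept dark in pH 7.4 PBS containing 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide.

Two assumptions remain. Test that freezing preserves A by comparing thawed and refrigerated beads at 24 hours with triplicate positive-serum titrations. Expect matching curves and variation generally below 10%, and couple failures fresh. Test that A stays constant by plotting freshly thawed controls per antigen on every plate, since the six-month allowance rests only on experience.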